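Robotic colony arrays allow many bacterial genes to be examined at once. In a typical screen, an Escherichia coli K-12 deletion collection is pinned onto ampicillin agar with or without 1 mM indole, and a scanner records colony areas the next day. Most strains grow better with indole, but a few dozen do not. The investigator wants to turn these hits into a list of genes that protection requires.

Most people would first repin the hits with ampicillin adjusted to each strain's sensitivity. That is only half the job, because a deletion can also move the protective indole concentration up or down. Repin at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without the adjusted antibiotic, enclosing each concentration separately. For persistent negatives, add 0.05 mM and, if tolerated, 2 mM. Confirm by dilution spotting, since evidence for shifts comes mainly from qualitative Pseudomonas spot assays. List only genes whose mutants stay unprotected throughout and regain protection when complemented.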